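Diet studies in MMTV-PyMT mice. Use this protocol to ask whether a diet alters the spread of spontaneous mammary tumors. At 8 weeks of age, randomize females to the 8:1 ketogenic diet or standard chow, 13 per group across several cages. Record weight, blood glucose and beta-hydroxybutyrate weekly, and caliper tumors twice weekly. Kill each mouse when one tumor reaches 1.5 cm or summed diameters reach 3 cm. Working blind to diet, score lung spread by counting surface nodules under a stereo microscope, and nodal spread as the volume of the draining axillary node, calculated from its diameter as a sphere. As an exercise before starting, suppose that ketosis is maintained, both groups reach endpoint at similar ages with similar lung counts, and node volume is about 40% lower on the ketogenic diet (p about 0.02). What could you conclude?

If I reported reduced nodal spread and proved wrong, where would the error have entered? Ketosis was confirmed, scoring was blind, and similar ages at a common size endpoint make unequal time for spread unlikely. None of those checks, however, shows that the node contains tumor.

A 40% fall in volume is only about a 16% fall in diameter, such as 2.0 to 1.7 mm. Adherent fat could shift the apparent edge by that much, although clean dissection should mostly prevent it. I am more concerned about what fills the node. In MMTV-PyMT mice, spread is mainly to the lungs, and nodal deposits are often absent or small. A draining node is largely lymphocytes, stroma and fluid, and it swells in response to nearby tumor inflammation and necrosis. For lost tumor bulk to explain this result, cancer would have to occupy at least 40% of the average control node, which seems unlikely.

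Could the diet shrink the rest that much? I think it readily could. Ketosis can alter inflammatory signaling, and an 8:1 formula leaves little room for protein, a shortage of which reduces lymphoid cellularity. Normal body weights would not exclude either effect. Similar lung counts don't rule out a specifically lymphatic effect, but they offer no support for reduced spread.

I could conclude that the diet gives smaller draining nodes, with no detected change in time to endpoint or lung surface metastases. The likeliest explanation is less lymphoid tissue or reactive swelling, and nodal metastasis remains unmeasured. Before starting, I would add step sections of the nodes stained for cytokeratin or PyMT, scoring the fraction positive and absolute tumor area, plus tumor-free littermates on each diet to see whether their nodes shrink too.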